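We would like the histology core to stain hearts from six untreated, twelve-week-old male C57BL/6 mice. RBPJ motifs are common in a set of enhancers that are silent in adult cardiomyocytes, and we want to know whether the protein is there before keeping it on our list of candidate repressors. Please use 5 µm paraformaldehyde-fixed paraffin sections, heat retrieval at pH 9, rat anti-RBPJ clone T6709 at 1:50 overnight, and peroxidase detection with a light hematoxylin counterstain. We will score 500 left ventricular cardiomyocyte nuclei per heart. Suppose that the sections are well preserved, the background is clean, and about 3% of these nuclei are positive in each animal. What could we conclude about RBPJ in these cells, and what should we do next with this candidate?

The tempting reading is that about 97% of cardiomyocytes lack RBPJ, but that depends on whether the stain can detect the amount a repressor would need.

Good preservation argues against tissue damage, and agreement across six hearts makes sampling error unlikely. A light counterstain should hide little signal. However, clean background and reproducibility say nothing about sensitivity, since the same detection threshold would apply in every animal.

Could RBPJ be absent because Notch signaling is low in adult cardiomyocytes? That does not follow. RBPJ is broadly expressed, and without activated Notch it can recruit corepressors, which is precisely the state you are interested in. A modest amount could occupy enhancers yet be invisible in paraffin sections. Fixation or binding partners might also mask the epitope despite retrieval, so there is a risk that the stain favors abundant or accessible protein and misses the repressive pool. Positive endothelial nuclei would show that the procedure worked, but would not exclude either problem.

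You could therefore conclude only that about 3% of cardiomyocyte nuclei stain detectably under these conditions. You could not call the remainder RBPJ-free, and you should keep the candidate.

Next, I would immunoblot PCM1-sorted cardiomyocyte nuclei from unfixed ventricles with a different, knockout-validated RBPJ antibody. Denaturation removes masking by binding partners, and sorting separates myocytes from the other cells that make up most cardiac nuclei. Check the purity of the sort, and load equal numbers of non-myocyte nuclei alongside, so you can judge whether contamination or a rare positive subset could explain the band.

I expect, with fairly high confidence, that you will find more RBPJ than the 3% figure suggests. Whether it occupies and represses your enhancers is much less certain, because motifs and protein presence establish neither.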